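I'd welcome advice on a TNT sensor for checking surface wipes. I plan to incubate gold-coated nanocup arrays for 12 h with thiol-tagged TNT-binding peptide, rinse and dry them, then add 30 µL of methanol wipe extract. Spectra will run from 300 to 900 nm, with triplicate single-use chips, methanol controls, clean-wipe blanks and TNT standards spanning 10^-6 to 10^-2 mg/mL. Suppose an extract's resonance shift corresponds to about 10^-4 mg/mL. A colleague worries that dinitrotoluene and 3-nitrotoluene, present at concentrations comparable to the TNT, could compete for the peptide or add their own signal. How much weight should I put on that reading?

Your colleague's concern is chemically reasonable, since both compounds share TNT's nitrotoluene framework. However, TNT-binding peptides generally rely on aromatic, electron-rich residues interacting with a strongly electron-poor ring. Removing one nitro group weakens that interaction, and removing two weakens it much more. I'd expect dinitrotoluene to bind less well and 3-nitrotoluene to contribute very little.

The size of the effect matters here. If dinitrotoluene bound a tenth as strongly, an equal concentration would add roughly 10% to the apparent TNT. Even if both compounds bound as well as TNT and gave the same signal, you would overestimate by about threefold, or half a decade on a four-decade calibration. Competition could only lower the reading substantially if they occupied many sites while producing little shift, which is unlikely for weaker binders at similar concentrations. Your reading is also in the middle of the standards, so saturation should not be an issue if the curve is still rising there.

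Nor should unbound material add much. At 10^-4 mg/mL, each compound is below a micromolar, far too dilute to change the bulk refractive index appreciably. Grease or other residue from a dirty surface could shift the resonance, especially as methanol evaporates, and clean-wipe blanks would not fully capture that. This matters mainly for heavily soiled wipes, where spiking a portion of the extract with TNT is a useful check. Keep the reading time the same for samples and standards.

Provided the shift is clearly above your blanks, I'd trust it as a screening result of about 10^-4 mg/mL TNT, good to within a factor of a few, or roughly 3 ng in the applied drop. Comparable amounts of those two compounds are unlikely to change that conclusion. A mixed standard would document the selectivity, and forensic identification would still need chromatographic confirmation.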